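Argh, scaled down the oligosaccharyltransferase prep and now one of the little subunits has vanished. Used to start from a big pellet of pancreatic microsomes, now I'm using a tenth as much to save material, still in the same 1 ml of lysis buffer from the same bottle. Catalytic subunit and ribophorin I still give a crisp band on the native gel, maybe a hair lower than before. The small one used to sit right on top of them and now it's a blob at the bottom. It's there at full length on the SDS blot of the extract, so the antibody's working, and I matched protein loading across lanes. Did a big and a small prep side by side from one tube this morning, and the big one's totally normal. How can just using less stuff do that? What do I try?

You've raised the detergent-to-protein ratio tenfold. The same millilitre of buffer now has a tenth as much membrane to work on, so the spare micelles strip away lipid and pull off the loosely held small subunit. The rest stay assembled, so their band is still crisp. That explains the intact protein at the bottom and the slightly lighter core. Matching the loading can't undo it, and your side-by-side prep clears the buffer and microsomes.

- The simplest fix is to lyse the small pellet in 100 µl, restoring both the original ratio and the protein concentration. Scale down the sample additives too, including Coomassie.
- If you need the full millilitre, cut the detergent, provided it stays comfortably above its critical micelle concentration. A straight tenfold cut may not solubilise, especially with CHAPS or octyl glucoside.
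- If the subunit is still fragile, try digitonin or GDN, or add about 0.1 mg/ml phosphatidylcholine to the buffer.

How much detergent a subunit tolerates varies between complexes and labs, so confirm it on yours. Extract four identical small pellets in 100, 200, 500 and 1,000 µl, and run equal protein beside the big prep. The subunit should move from the complex to the blob as volume rises. Add a 1 ml sample with reduced detergent to see whether dilution itself contributes, and blot the pellets to check extraction.

Remove all the supernatant before resuspending, since leftover liquid matters at 100 µl, and record the winning condition as grams of detergent per gram of protein so it scales next time.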